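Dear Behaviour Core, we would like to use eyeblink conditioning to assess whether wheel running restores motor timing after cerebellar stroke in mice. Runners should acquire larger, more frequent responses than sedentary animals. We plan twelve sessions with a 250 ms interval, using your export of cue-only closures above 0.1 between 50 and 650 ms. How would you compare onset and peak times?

Thank you for the details. You expect the treatment to change a second property, and that property helps determine your readout. Whenever this happens, groups can separate on a score while being alike in what it supposedly measures. Slowly growing yeast, for example, add little volume before committing to division, and so seem to commit early even when they take the normal time.

For you, the second property is response strength. Our export includes small lid movements that happen to exceed 0.1 at arbitrary times. These will be a bigger fraction of the sedentary group's detections, drawing both onset and peak toward 350 ms. Running could appear to repair timing when it had only strengthened learning.

We would therefore adjust for every trial's amplitude in the primary analysis. Model each latency on group, amplitude and session, with random effects for mouse and session within mouse. Avoid centering amplitude within animals or groups, which leaves the bias in place. Graph amplitude against latency to see the scattered small movements and verify that the groups share a range of sizes. Report the unadjusted result too, and check whether the runners' advantage survives a higher threshold chosen blind to treatment.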